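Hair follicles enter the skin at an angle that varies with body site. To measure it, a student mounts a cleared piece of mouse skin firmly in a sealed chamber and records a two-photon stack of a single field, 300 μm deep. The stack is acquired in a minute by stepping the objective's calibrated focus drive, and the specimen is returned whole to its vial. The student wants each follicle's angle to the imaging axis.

The natural first choice is to fit a line through each follicle's centres, and here that is correct. False tilt becomes a concern when a block is repeatedly cut between images, or planes are stitched separately, allowing small lateral offsets to accumulate. Such stacks need an independent reference, such as embedded spheres. This skin was held still and sectioned optically in one field, with no blade or stitching involved. Using depths scaled for the mounting medium's refractive index, calculate the angle from the fitted line as arctan[√(Δx² + Δy²)/Δz].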